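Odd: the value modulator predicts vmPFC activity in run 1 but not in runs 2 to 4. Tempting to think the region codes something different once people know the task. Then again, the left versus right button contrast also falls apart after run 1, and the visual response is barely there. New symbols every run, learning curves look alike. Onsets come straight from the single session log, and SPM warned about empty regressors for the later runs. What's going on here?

Your onsets are almost certainly on the wrong clock. The log counts from the start of the session, while SPM expects each run's onsets relative to that run's first volume. Run 1 works because the clocks roughly agree, but later events land at the wrong times or beyond the end of the run, hence the empty regressors. A change in vmPFC coding wouldn't wipe out visual and motor responses.

To confirm, compare run 2's onsets with its duration, which is the number of volumes times TR. You should find values past the end, and blank or partly blank columns in the design matrix.

For each run, subtract the logged time of its first scanner trigger from every onset, then subtract the duration of any volumes discarded after that trigger. Don't just subtract the preceding run lengths, because that ignores the breaks. If triggers weren't logged, reconstruct the starts from a task event with a known delay or from DICOM acquisition times, anchored to run 1.

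Refit one participant and check the visual and left versus right contrasts in every run before looking at value. If they still fail, check that units are seconds and that each run is paired with the right events. Then refit everyone, adding an automatic check that every onset falls inside its run.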